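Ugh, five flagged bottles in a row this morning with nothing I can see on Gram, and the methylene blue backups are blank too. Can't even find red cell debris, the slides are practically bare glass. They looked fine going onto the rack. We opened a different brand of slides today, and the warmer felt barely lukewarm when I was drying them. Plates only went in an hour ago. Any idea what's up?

Your smears are probably washing off, since even a false flag should leave blood debris. The cool warmer may have left them damp or unfixed, and the new slides may grip poorly.

1. Make thin smears from one bottle on both brands, with a known positive broth alongside.
2. Dry completely, fix in absolute methanol for one minute, air dry, and stain with gentle rinses.
3. If both brands hold, blame drying or fixation and check the warmer. If only the old brand holds, shelve the new ones. If neither does, try charged slides.

Then redo all five now, and don't call them smear negative from this morning's slides. If the background is intact but organisms are still absent, try acridine orange, reload the bottles promptly and keep the plates going.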